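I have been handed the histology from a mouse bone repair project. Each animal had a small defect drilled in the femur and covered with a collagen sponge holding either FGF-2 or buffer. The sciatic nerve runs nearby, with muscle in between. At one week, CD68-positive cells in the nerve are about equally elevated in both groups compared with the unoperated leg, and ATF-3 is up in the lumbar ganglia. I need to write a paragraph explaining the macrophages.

The usual reading would blame surgical injury, citing ATF-3, but every mouse also got a sponge. Buffer-soaked collagen can draw macrophages into nerves it probably never touches, and an operation alone can raise ATF-3 just as much with fewer macrophages. That evidence is limited and comes from rat spine, so I should check here. I need identically drilled mice without sponges, and I will subtract their day 7 macrophage density from the buffer group's. Meanwhile, I will name the soaked sponge as a likely contributor that we cannot separate from surgery.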